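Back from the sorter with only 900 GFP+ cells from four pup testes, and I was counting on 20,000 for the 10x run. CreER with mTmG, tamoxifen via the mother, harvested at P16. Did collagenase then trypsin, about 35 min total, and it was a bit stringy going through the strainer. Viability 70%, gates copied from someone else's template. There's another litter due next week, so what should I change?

My best bet is that you lost most cells in the prep. Stringiness means DNA from damaged cells, which traps live ones on the strainer. Decapsulate, digest in 1 mg/mL collagenase IV for about 10 minutes at 35 to 37°C, let the tubules settle, then give them 5 to 8 minutes in trypsin. Include DNase I at 100 to 200 micrograms/mL in both steps, and add more after quenching with serum-containing medium, since EDTA inhibits it. Pipette gently and strain only once it flows freely, aiming for over 85% viability. If your targets are interstitial, keep the collagenase supernatant, because that is where they are.

The borrowed gates come next. Recently recombined mTmG cells retain Tomato, so a GFP-only gate can discard them, and someone else's scatter gates may miss your population. Set fresh gates and compensation using a Cre-negative mTmG littermate, nonfluorescent cells and a GFP control, with DAPI for viability.

The third possibility is weak induction, since delivery through milk is variable. If your protocol allows, dose pups directly, typically with 50 micrograms of tamoxifen intragastrically daily on P1 to P3, provided your driver is active then.

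To tell these apart, reopen the sort files today and plot GFP against Tomato for all live singlets. Four P16 testes should give millions of cells, so a low total with a reasonable GFP fraction implicates the prep. Green cells outside the gate implicate the template, while plenty of cells with hardly any green suggests induction. Next time, check a few teased tubules for GFP before digesting.

Use a 100 micron nozzle and collect into a serum-coated tube containing medium. Aim for about 40,000 sorted cells, since washing can lose half, and count before committing the 10x reagents. If you are still short, pool more pups, or top up with GFP-negative cells and identify your population by its markers, accepting that lineage assignment will be less certain.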